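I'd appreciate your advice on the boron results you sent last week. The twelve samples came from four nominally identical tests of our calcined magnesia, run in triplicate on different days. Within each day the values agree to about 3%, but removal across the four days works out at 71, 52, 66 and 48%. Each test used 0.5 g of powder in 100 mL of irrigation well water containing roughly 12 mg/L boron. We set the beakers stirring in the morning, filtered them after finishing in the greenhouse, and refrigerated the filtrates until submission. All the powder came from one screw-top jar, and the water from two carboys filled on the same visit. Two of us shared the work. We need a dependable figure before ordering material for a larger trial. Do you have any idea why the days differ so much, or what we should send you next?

The likeliest cause is contact time, since filtering depended on when greenhouse work finished. Magnesia can keep capturing boron for many hours as it hydrates, and temperature matters too. It may also release some as it turns to hydroxide, though not every transforming solid does. Next come differences in stirring or technique, powder deteriorating in air, and the carboys.

Compare your results with your notes. Look for higher or lower removal on longer or warmer days, whereas a decline by date implicates the jar. Your two high and two low results could also match operator or carboy.

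Then run duplicate beakers from one carboy at a steady temperature, filtering immediately at 1, 2, 4, 8 and 24 hours and recording pH. A peak followed by a fall beyond duplicate scatter would show release. Have your colleague repeat the 4 hour test alongside. Send us those filtrates plus untreated water from both carboys, and base your order on the contact time the trial will use, since a shorter test could err either way.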